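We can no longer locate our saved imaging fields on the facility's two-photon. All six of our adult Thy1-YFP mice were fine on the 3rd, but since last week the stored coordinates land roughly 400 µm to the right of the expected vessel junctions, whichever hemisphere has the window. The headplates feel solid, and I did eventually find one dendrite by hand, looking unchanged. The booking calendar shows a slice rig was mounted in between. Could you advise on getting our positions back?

Your fields are almost certainly intact, and the rig's coordinate origin has shifted. The same offset in all six mice points to the stage being re-zeroed or the head holder being remounted slightly differently after the slice work.

1. Back up your saved positions, then ask the facility what was moved. Confirm that the objective, adapter and software configuration match those used on the 3rd, and home the stage if that is standard practice.
2. Seat the holder firmly against its stops and mount the mouse whose dendrite you found. Center that dendrite to match the old image, and subtract the saved x, y and z values from the current ones.
3. Add that offset to the other positions, and test it on a distant field and a second mouse.
4. If the remaining error varies across the window, the holder is probably rotated or tilted too. Reseat it, or use three widely spaced vessel junctions per mouse to fit a rigid transformation.

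If any field still eludes you, navigate from its vessel map and match the dendrites at low zoom, measuring depth from the pia.

From now on, store positions relative to one distinctive vessel junction per mouse and zero there each session. Locating pins or a kinematic base for the holder will make future rig swaps much less disruptive.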